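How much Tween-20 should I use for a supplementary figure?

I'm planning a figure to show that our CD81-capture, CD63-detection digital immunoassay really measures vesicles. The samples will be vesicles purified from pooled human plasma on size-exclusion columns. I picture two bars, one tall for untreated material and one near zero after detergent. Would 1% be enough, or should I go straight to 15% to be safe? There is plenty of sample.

Going higher could make your second bar the taller one. Tween-20 at 15% can nearly triple this kind of signal, leaving real vesicles looking nonspecific. The assay needs only two accessible markers on one object, and disruption doesn't necessarily end that. The evidence is thin and comes from a single commercial plasma standard, so find out how your pool behaves.

From one tube, prepare an untreated reference, a Tween-20 series (1%, 5%, 15%) and two chilled, sonicated portions (5 and 20 minutes). Twenty minutes can get close to background, although sonicators differ. Run replicates at equal input, and put matching detergent in the blanks and calibrators.

Then comes the essential check: take anything that reads near blank and test it for CD81 alone and CD63 alone. Sonication might just be wrecking the epitopes. Should you lose an antigen or never get a drop, your first options are retuning the sonication or a stronger detergent.

For the figure, choose a treatment that eliminates the two-marker reading with both proteins still detectable, and plot the single-antigen results beside it.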